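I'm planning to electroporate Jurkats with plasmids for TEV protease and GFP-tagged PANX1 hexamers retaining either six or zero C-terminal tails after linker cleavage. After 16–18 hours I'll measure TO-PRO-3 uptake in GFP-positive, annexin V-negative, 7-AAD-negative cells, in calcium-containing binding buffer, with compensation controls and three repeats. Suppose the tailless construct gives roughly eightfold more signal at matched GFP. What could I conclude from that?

Your pulse and plasmid DNA do more than deliver the constructs: they kill some Jurkats, and apoptotic caspases open the cells' own PANX1. Could that explain the signal? Your annexin V gate removes most such cells, although a few may open their channels before exposing phosphatidylserine. To produce an eightfold difference, those few would have to be heavily concentrated in the tailless sample. Both samples receive the same pulse, TEV and a similar plasmid, so this should mostly add shared background and shrink the ratio. Electroporation pores will have resealed long before 16 hours, and 7-AAD excludes cells that remain leaky.

The staining conditions also deserve a thought. The calcium needed for annexin binding would suppress connexin hemichannels, but PANX1 is largely insensitive to extracellular calcium. The 7-AAD is larger than TO-PRO-3 and enters PANX1-active cells poorly during a short stain, so it should not remove your positive population. Compensation handles their spectral overlap.

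You could reasonably conclude that the tailless construct supports much more TO-PRO-3 entry than the six-tail construct in viable, apparently non-apoptotic cells. That supports the tails holding the channel shut, and their removal being sufficient to allow dye permeation without apoptosis. The eightfold figure describes accumulated dye at matched total expression, so it isn't a ratio of open probabilities, and it applies to these engineered concatemers without establishing native stoichiometry. Showing that the increase needs TEV and is blocked by carbenoxolone would strengthen the attribution, and I would expect both to hold.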